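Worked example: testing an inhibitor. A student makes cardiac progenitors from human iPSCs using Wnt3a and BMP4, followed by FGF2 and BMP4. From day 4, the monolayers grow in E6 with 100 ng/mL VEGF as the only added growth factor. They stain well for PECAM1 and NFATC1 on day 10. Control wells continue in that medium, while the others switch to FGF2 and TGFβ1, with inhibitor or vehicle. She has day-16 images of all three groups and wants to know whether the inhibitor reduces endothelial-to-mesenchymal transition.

Before using untreated wells as a baseline, consider how their cells were made. Valve endothelial-like cells specified with BMP4 and TGFβ1 alongside VEGF can stain convincingly on day 10 and then turn mesenchymal unprompted, which shrinks the apparent response to induction.

Here, BMP4 ended with the progenitor stage, and the controls never received TGFβ1. They were specified and maintained in full-dose VEGF, which keeps such cells largely stable. The ordinary analysis therefore applies.

Count ACTA2-positive cells as a percentage of all nuclei. Within each independent differentiation, subtract the control percentage from the induced vehicle percentage to obtain the response. Then subtract the induced inhibitor percentage from the induced vehicle percentage to obtain the reduction due to the drug. A control background of roughly 15% is expected. Inspect PECAM1 and total cell counts too, since a toxic compound can mimic protection.

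Stability varies between laboratories, so confirm while scoring that the controls remain cobblestoned and PECAM1-positive. Nothing in this culture history calls for new cells or a different design.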